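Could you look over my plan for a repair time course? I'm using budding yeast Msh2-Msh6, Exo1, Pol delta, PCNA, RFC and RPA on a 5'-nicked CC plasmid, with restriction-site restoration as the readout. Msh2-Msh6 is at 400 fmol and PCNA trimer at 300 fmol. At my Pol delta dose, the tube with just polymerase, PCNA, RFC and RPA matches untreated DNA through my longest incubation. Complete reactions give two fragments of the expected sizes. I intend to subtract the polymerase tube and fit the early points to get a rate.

Your plan is sound. The time to worry about that subtraction is when there is enough Pol delta to restore the site by displacing the nicked strand. Msh2-Msh6 in slight excess over PCNA nearly wipes out such product, so the polymerase tube then overstates the background in the complete reaction. Your polymerase tube matches untreated DNA throughout, however. You have no displacement signal to lose, and you can treat that tube as an ordinary blank.

1. Make a common mix at your present Pol delta dose and divide it between the complete reaction and the blank. Include your routine controls lacking Exo1 or Msh2-Msh6 to show that repair needs each one. The control lacking Exo1 should simply stay at baseline.
2. Bring the tubes to reaction temperature and start them in the same way. Take a zero sample, several closely spaced early samples and a few late ones, stopping each immediately.
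3. Recover the DNA and digest all samples under identical conditions. Digest a plasmid with an intact site alongside them to confirm that cutting goes to completion.
4. Image the gel without saturating the bands. For each lane, divide the summed intensity of the two product fragments by that of the product and unrepaired DNA together.
5. Subtract the blank fraction, then multiply by the femtomoles of plasmid in the reaction to obtain the amount repaired.
6. Plot that amount against time and fit the early linear stretch. If there is a lag, report it separately, and leave the plateau out of the fit. The slope is the overall repair rate under your conditions.
7. Repeat with independently assembled reactions and report the spread of the slopes.

If you later raise Pol delta, look at the polymerase tube again before carrying this analysis over.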